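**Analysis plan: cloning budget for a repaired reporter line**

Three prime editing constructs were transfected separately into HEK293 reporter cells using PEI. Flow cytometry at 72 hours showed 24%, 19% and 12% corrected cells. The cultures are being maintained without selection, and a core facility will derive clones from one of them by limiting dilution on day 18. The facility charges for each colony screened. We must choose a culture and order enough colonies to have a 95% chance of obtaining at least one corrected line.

**Primary input.** The order will be based on the stabilized corrected fraction. Although the repair is heritable, its frequency is expected to fall after 72 hours, probably because corrected cells received the largest doses of PEI and DNA. Evidence for this is limited, so the loss will be measured here.

**Time course.** All cultures will be read every three days until successive values agree within measurement error. Retention will be reported as the late fraction divided by the 72-hour fraction. Constructs will be ranked on the same late day.

**Colony number.** For a stabilized fraction q, we need n = ln(0.05)/ln(1 − q) colonies, rounded up, assuming equal cloning efficiency. For provisional costing, q = p/[p + (1 − p)2^d], where p is the early fraction and d is the number of doublings lost. Taking 24% at face value gives 11 colonies. One lost doubling raises this to 21, and two raise it to 40.

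**Controls.** Sorted positive cells will be allowed to recover and then mixed 1:1 with recovered negatives and, separately, with parental cells. Mixtures will be read every three days for twelve days. Steady mixtures beside a declining original culture will implicate delivery. Silencing will be assessed by growing cells with and without selection for the reporter-linked marker.

**If yield is inadequate.** Low-toxicity reagents will be compared with PEI by late yield, with some loss still expected. The next option is a piggyBac vector carrying the guide and editor-P2A-puromycin resistance, selected continuously and compared with transient delivery. It will use CAG, because integrated CMV editors can perform poorly. Low editing after a week will prompt an editor expression check before any guide redesign.

**Before cloning an integrated pool.** We will remove the transposon in bulk using excision-only transposase and thymidine kinase counterselection, since some clones resist excision. Quantitative PCR will confirm removal.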